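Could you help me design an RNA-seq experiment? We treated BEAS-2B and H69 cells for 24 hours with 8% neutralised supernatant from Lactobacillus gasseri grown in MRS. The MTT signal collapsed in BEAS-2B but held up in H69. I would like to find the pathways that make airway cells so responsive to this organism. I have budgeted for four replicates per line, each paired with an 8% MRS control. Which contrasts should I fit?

Your 8% dose exceeds the roughly 3% at which MRS itself can halve BEAS-2B's signal, while H69 needs about tenfold more. You could end up sequencing broth injury, which paired controls cannot undo.

Those figures are provisional, so first titrate pH-matched sterile broth and supernatant on both lines, halving from 4% to 0.0625%. Choose a dose where broth leaves both at least 90% viable, possibly well under 1%. If the lines still differ there in supernatant viability divided by broth viability, sequence at that dose and compare their supernatant-versus-broth contrasts.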